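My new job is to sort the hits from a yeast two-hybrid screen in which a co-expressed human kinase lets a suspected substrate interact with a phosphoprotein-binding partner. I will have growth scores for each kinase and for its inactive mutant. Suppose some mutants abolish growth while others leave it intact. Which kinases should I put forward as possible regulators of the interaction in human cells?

It is tempting to cross off everything that works when dead. But those colonies tell me only that the reporter can run without normal kinase activity. I would lose a kinase like PAK5. Its dead form supports the estrogen receptor α interaction with 14-3-3β in yeast, yet when overexpressed in HEK293 cells it needs its activity to increase receptor phosphorylation and pull-down. I can't assume that pattern for my hits, so I need an "undetermined" column and a way to resolve it.

One practical route uses three sets of mammalian cells, all expressing the substrate. One gets active kinase, one gets dead kinase expressed equally, and one gets no extra kinase. From each I'll immunoprecipitate the substrate and read phosphoprotein stain against total protein stain. In a separate assay I'll see how much substrate the immobilized recombinant partner captures from lysate. More capture with active than dead kinase means the yeast control missed an effect of activity.

I'll lead with hits that need activity in yeast and show no binding to the partner, and queue the undetermined ones behind them.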